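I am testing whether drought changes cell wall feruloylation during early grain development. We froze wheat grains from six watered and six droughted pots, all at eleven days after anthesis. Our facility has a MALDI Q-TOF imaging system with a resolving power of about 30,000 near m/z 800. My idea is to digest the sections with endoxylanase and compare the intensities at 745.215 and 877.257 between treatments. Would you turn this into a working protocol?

Put an acetylxylan esterase into the xylanase spray for both treatments. At eleven days, wheat arabinoxylan carries so much acetate that xylanase alone yields intense acetylated ions at 743.221 and 875.263. Each has an M+2 isotope about 0.01 Da from one of your targets. Separating them takes a resolving power near 70,000, so your Q-TOF will merge them however narrow the extraction window. The isotopes reach roughly 10% of their parents, while feruloylated signal can be under 1% of the nonferuloylated signal. A drought effect on acetylation could therefore look like an effect on ferulate.

1. Obtain a suitable esterase, for example one from family CE6, and verify on a feruloylated standard that it releases no ferulate. Avoid alkaline deacetylation, which cleaves both kinds of ester.
2. Exchange the esterase and a GH11 xylanase into water. Begin with 5 U/mL xylanase, misted at 0.3 µL/mm², and allow three hours at 40 °C in saturated humidity.
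3. Using spare sections from both watering regimes, increase the esterase until no 42 Da ladders remain. Use that dose throughout.
4. Treat an adjacent section of each grain with xylanase only. This shows whether drought also shifts acetylation.
5. Spray a fixed amount of xyloglucan heptasaccharide over all sections as an internal standard, then apply DHB containing equimolar dimethylaniline.
6. Confirm that the double digest has eliminated 743 and 875 but retained 745 and 877. Where an acetylated parent survives, subtract its predicted M+2 intensity from the target and regard a small remainder as uncertain.
7. Calculate feruloylated signal over nonferuloylated signal for each region, average within pots, and compare treatments. Unequal ionization makes this a relative measure.

Experience with this approach covers little wheat diversity, so use your xylanase-only sections to judge how strong the interference is in your cultivar.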